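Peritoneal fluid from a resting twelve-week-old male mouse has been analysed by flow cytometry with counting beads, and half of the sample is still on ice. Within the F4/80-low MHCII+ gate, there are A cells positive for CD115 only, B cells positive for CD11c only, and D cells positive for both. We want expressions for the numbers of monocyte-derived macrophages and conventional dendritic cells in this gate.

CCR2-dependent monocytes supply A, and the Flt3L-dependent dendritic lineage supplies B. Both appear to feed D, so D has two components that CD115 cannot distinguish and that CD64 and CD206 fail to resolve. Intracellular RELMα marks the CCR2-dependent component. Surface-stain the remaining sample, fix, permeabilize and measure p, the RELMα+ fraction of D. It follows that:

Macrophages = A + pD

Dendritic cells = B + (1 − p)D

The naive macrophage total, A + D, is thus too high by (1 − p)D. Evidence for the dendritic assignment is sparse, and Flt3L dependence provides a check.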